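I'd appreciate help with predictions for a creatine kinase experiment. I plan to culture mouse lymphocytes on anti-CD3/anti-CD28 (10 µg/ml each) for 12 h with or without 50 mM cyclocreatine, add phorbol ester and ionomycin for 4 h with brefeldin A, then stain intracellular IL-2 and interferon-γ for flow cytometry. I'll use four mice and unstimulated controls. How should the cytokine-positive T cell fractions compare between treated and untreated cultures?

I would expect smaller fractions of both IL-2-positive and interferon-γ-positive T cells in the cyclocreatine cultures, probably as a partial reduction. Cells given no stimulation at all should be close to background. The direction is easier to predict than the size.

Creatine kinase uses phosphocreatine to regenerate ATP quickly wherever demand rises. It also phosphorylates cyclocreatine, but the product is a much poorer phosphate donor, so loading cells with the analogue weakens this buffer. T cell activation needs ATP for kinase signalling, cytoskeletal rearrangement, growth and cytokine synthesis. Treated cells should therefore become less fully activated during the 12 hours on anti-CD3 and anti-CD28.

One might wonder whether phorbol ester and ionomycin would erase the difference, since they bypass the receptor. For that to happen, the final response would have to be independent of both the cells' earlier activation and their energy supply. Yet those four hours largely reveal the capacity that the cells have already acquired, particularly for interferon-γ, and making cytokine still costs ATP. Restimulation may narrow the gap, especially for IL-2, which even naive cells can produce, but I would still expect the treated cultures to be lower.

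Gate on live T cells and assess CD4 and CD8 cells separately, setting the positive gates from the unstimulated controls. At this early time, expect IL-2 to be prominent in CD4 cells and interferon-γ to come from a smaller population, largely CD8 and memory-type cells. Split each mouse's cells between the two conditions and analyse the results as four pairs, since baseline responses will vary among animals. Report fluorescence intensity within the positive gate as well, because treated cells that still respond may each make less cytokine.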